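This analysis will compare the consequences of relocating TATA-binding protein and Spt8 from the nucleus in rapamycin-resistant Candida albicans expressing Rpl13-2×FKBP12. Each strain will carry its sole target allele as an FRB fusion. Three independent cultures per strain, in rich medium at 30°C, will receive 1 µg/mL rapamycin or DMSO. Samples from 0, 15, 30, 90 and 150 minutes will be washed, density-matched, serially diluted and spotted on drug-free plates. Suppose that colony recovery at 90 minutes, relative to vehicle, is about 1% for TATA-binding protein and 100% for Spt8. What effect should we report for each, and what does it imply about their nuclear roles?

The straightforward reading is that 90 minutes of TATA-binding protein tethering reduces colony recovery about 100-fold, whereas Spt8 tethering leaves it intact. Since plating is drug-free, these values measure the ability to resume growth after treatment.

Joining the fusions might also trigger their degradation. However, FKBP12–FRB pairing does not itself recruit a ubiquitin ligase, and degrading the target would still remove it from the nucleus. To mislead us, tethering would have to destroy enough anchor to cripple ribosomes. Rpl13 greatly outnumbers either target, and the Spt8 strain recovers fully with the same anchor and drug, so this is implausible.

The straightforward reading therefore holds. We will report roughly 99% loss of colony-forming ability for TATA-binding protein, consistent with its essential role in nuclear transcription, and no detectable loss for Spt8, each with variation across the three cultures. Spt8 may still regulate transcription, growth rate or morphology, but cells survive this period of anchoring it away, while nearly all fail to recover from anchoring TATA-binding protein.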